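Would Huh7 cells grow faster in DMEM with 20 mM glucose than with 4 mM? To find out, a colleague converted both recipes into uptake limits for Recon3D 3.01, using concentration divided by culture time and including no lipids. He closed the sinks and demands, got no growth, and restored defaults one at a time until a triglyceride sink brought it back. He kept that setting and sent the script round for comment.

That sink is feeding the model fat that neither recipe contains, so it compromises the comparison. It rescues growth because phospholipid synthesis needs Rtotal, Rtotal2 and Rtotal3, stand-in acyl groups that the network cannot derive from its own fatty acids.

He should shut it again and supply the missing link in the cytosol: stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. He also needs Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. The even mixture is an assumption until he has composition data.

One unavailable donor stops the whole reaction, so he should test each with a temporary demand, remembering that human cells cannot synthesise the linoleoyl isomer. Next he should confirm phospholipid production and growth, and verify that the model yields neither ATP nor carbon with every uptake closed.

Only then should he compare media. Concentration-based limits can overstate the benefit of extra glucose, so measured uptake rates are preferable. Failing that, he can fit expression-based flux caps to observed growth and validate them on separate data.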